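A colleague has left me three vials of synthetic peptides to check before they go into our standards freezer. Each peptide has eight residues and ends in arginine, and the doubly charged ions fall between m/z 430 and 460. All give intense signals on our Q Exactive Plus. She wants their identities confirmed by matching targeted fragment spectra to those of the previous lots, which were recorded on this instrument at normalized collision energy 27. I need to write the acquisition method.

These are the sort of peptides for which I would question the default if I were chasing sensitivity. In a quantitative assay, short, doubly charged, arginine-terminated ions in this range usually give their largest fragment areas at a direct collision energy of 10 to 12, and I would work upward from the instrument's minimum.

Here, though, the job is to match references acquired at normalized energy 27, and I have signal to spare. Relative fragment intensities depend on energy, so lowering it could make a correct peptide look unlike its reference. The usual setting is the right one.

I will therefore keep 27 and copy the earlier isolation width, resolution and gradient. I will inject each new lot at a loading similar to the old one, with blanks between them. Then I will compare precursor mass, retention time, fragment masses and relative intensities. If they agree, I can sign off the identities without running an energy series.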